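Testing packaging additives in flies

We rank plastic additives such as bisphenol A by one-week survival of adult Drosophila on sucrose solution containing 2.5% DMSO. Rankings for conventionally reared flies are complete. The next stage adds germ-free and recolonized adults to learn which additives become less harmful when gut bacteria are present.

Germ-free adults can die from 2.5% DMSO alone, making bacteria appear to detoxify an additive. A solvent-free control detects this but cannot rescue the rankings.

1. Start all groups, including new conventional flies, at 0.25% DMSO (250 µL of 400× stock per 100 mL), so they remain comparable.
2. Pilot that level in germ-free flies, because the evidence covers only one strain.
3. Compare vehicle with plain sucrose in every group, since recolonized flies may also be sensitive. If survival drops, lower DMSO and repeat. Otherwise, score additives against each group's vehicle.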